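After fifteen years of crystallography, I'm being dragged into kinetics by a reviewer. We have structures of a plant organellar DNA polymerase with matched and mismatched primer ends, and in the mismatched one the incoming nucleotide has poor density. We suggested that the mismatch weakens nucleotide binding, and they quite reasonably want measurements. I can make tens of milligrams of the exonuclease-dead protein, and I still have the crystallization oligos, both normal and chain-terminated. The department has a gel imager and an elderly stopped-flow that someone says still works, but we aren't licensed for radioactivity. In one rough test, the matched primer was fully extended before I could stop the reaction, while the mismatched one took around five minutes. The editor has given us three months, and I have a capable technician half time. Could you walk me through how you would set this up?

I'd measure binding and single-turnover incorporation separately for both ends. The rate midpoint (K½) needn't equal Kd for fast extension, and can exceed it severalfold even for slow mismatch extension, possibly because a second nucleotide accelerates chemistry.

For Kd, titrate dNTP, starting far below K½, into enzyme bound to chain-terminated duplexes with 2-aminopurine just downstream of the templating base. Correct for dilution and inner filtering. Without a signal, try ITC.

Reorder the extendable primers with 5′ fluorescein. Start with 100 nM duplex, 1 µM enzyme and 10 mM free magnesium, doubling the enzyme to confirm saturation. Hand-quench mismatched reactions in formamide/EDTA at eight dNTP concentrations (10 µM to 3 mM), then image 20% urea gels.

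For the matched end, try 1 to 500 µM in the stopped-flow with 2-aminopurine. Compare normal and terminated primers for both ends to distinguish binding from incorporation and expose terminator artifacts. Test this immediately, leaving time to borrow a quench-flow.

Fit exponentials, then fit rate against concentration to a hyperbola for kpol and K½. Allow a month each for pilots, triplicates and writing. A higher mismatch Kd by titration supports your proposal, whereas lower kpol alone suggests misalignment.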